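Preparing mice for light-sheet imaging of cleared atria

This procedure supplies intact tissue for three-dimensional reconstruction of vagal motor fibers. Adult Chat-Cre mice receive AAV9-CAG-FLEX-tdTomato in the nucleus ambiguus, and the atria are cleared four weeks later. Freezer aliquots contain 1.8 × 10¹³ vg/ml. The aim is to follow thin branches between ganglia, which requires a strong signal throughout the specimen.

Dilute the vector tenfold, even though thick specimens need bright labeling. AAV in the ventrolateral medulla has been reported to cause sudden toxicity after two to three weeks, so a dose chosen for brightness may cost you the animal before imaging.

1. Add 2 µl of stock to 18 µl of cold sterile PBS to obtain 1.8 × 10¹² vg/ml.
2. Place three 50 nl deposits about 300 µm apart along the right nucleus, because its cardiac neurons are dispersed. Pause five minutes before each withdrawal to limit backflow. The total is 2.7 × 10⁸ vg.
3. Run a four-week pilot with humane endpoints agreed in advance, since this titer is only a starting point. Record weight, breathing and activity daily, and lower the dose if mice deteriorate late.
4. Immunolabel tdTomato and PGP9.5 to show fibers and ganglia together.
5. Section some pilot atria and clear the others. The limited evidence for labeling at this dose comes from stained sections, so whole-mount sensitivity needs checking. If fibers appear only in sections, improve antibody penetration and imaging before adding virus.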